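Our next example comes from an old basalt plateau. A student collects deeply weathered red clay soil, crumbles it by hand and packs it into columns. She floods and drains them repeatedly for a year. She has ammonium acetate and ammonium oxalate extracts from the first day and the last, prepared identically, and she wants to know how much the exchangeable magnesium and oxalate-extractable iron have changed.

Subtract each initial pool from its final pool, on the same dry mass basis, and estimate the uncertainty from replicate columns. When would that mislead you? With freshly crushed rock, leaching wears away extractability probably created by crushing, and that loss can hide new products. But her material is mature soil, crumbled by hand. It has no freshly broken rock surfaces, and secondary phases already dominate its extracts. Her first-day values are a sound baseline, so she can read an increase or decrease as a real change in those soil pools.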